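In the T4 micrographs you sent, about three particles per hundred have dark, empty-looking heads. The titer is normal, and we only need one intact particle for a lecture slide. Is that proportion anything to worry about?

No, three empty heads per hundred is entirely ordinary for a T4 preparation, and with a normal titer there is nothing to fix. In negative stain, a head that lacks DNA fills with stain and looks dark, while a full head excludes it and looks pale. A few particles lose their DNA during storage, purification or drying on the grid, so even good preparations contain some.

For the slide, the existing images should be all you need:

1. Pick a particle with a pale, evenly filled, elongated head and a straight, uncontracted tail. A short, thick sheath with a thin tube sticking out means that the tail has fired.
2. Favor one lying clear of its neighbors and debris, with a distinct baseplate. Visible long tail fibers are a bonus, since they are thin and often folded back even on intact particles.
3. Crop from the original full-resolution file, leaving some space around the fibers, and adjust brightness and contrast evenly across the image.
4. Add a 50 or 100 nm scale bar before resizing, and keep the proportions locked. The whole particle should measure a little over 200 nm, which is a handy check on the calibration.
5. Export it as a PNG so that the tail striations stay sharp when projected.

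If an empty or contracted particle happens to lie beside a good one, save that crop too, as the pair shows students nicely where the DNA sits and how the tail works.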